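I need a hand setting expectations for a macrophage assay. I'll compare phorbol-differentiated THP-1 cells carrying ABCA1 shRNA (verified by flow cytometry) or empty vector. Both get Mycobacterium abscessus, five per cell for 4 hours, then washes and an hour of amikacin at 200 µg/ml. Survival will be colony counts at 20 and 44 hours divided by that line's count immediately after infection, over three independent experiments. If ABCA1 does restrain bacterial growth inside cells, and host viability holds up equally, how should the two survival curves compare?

Let's check what each step does besides its job. Phorbol ester, washing and ABCA1 loss can all affect adhesion or membrane behaviour, so the lines might start with different bacterial loads. Dividing by each line's own starting count handles that, provided we take it after the washes and amikacin, and equal viability limits later differences in cell loss.

Amikacin can also enter macrophages by pinocytosis and inhibit the bacteria we want to count. To erase the difference, it would need to suppress intracellular growth for nearly two days. An hour's exposure, shared by both lines, is unlikely to do that with this poorly permeant drug.

Conversely, M. abscessus surviving outside cells can grow in the medium. It would need to dominate the counts to hide our effect, and washing plus amikacin should start that pool small. Rinsing before lysis and plating the supernatant will let us check, particularly at 44 hours.

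We therefore expect both curves to start at 1, with the ABCA1 knockdown rising above the empty-vector curve. The gap may be modest at 20 hours and should be clearer at 44. Both lines may show net growth, with ABCA1's restraint appearing as a slower rise in the control.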